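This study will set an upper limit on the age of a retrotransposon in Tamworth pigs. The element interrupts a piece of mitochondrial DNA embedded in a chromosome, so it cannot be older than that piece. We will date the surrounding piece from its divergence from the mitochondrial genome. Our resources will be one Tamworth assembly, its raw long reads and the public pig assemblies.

The limit could be far too recent, because certain pig mitochondrial insertions show about 2% divergence in some assemblies and 10% in most. We will therefore locate ours by its flanks in many assemblies and compare identities to one mitochondrial genome. Agreement permits ordinary dating. Any copy several points higher will be checked against that animal's raw reads anchored in unique flanks. If their consensus is more diverged, we will first try dating that. If it matches, the sequence stands. Either way, we will not set the limit from an outlier alone.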